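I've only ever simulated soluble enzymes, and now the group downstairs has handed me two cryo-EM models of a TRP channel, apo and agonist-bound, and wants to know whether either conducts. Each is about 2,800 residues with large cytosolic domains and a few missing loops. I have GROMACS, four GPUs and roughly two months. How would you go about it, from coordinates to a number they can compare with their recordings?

I'd simulate just the transmembrane region under voltage and count ion crossings, which gives a conductance to compare with their single-channel value. First run HOLE or CHAP on both models. A hydrophobic gate under about 2 Å in radius is very unlikely to conduct, and wider ones can still dry out. Many agonist-bound TRP structures are closed or desensitised, so warn them now.

Keep roughly pre-S1 through the TRP helix, cap the ends, and rebuild short missing loops, taking most care near the pore. Orient it with PPM and use CHARMM-GUI Membrane Builder with POPC, CHARMM36m and their recording salt, usually 150 mM NaCl or KCl. Retain structural lipids and any agonist bound in that region (CGenFF gives starting parameters). Avoid calcium as the permeant ion, because standard parameters overbind.

Follow the supplied equilibration, then run 50 ns with the backbone restrained and semi-isotropic pressure coupling, checking that the pore starts hydrated and free of stray lipids. Release both models for at least 200 ns without voltage, until gate width and water count level off. Restraints can make a closed pore conduct by preventing the slight narrowing that lets it dry. Open states can also collapse, so if the agonist-bound pore shuts or either tetramer distorts, add runs of both with Cα restraints of 200 to 1,000 kJ/mol/nm² on the helices, leaving the filter free. Report those separately, since they can't establish that a model is open.

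For production, continue unrestrained with fixed volume, hydrogen mass repartitioning and 4 fs steps. Set electric-field-z to the voltage divided by the whole box height, so 300 mV over 12 nm is 0.025 V/nm. Expect roughly 100 to 200 ns a day per recent GPU. Four 500 ns replicas per model should take one to two weeks, leaving time for setup, reversed polarity and any restrained runs.

Count complete crossings with MDAnalysis. Conductance is net charge transferred divided by time and voltage, so 50 pS at 300 mV is about 94 monovalent ions per microsecond. Report the spread between replicas, and consider agreement within threefold good. Zero crossings in 2 µs means below about 1 pS.

If neither conducts, check gate hydration, try 500 mV, and run a known open TRP structure to test your setup.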